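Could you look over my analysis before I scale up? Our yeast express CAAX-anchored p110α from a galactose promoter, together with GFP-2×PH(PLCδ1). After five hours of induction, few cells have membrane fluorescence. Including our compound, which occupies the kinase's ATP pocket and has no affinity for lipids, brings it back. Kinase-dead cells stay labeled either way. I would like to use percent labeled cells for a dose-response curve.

Your design is suitable. I would worry if the compound bound PIP2 itself, because the probe can probably outcompete such molecules, and you would need a weaker enzyme giving partial depletion to see further loss. Yours acts on the kinase, so labeling returns as PIP2 consumption slows, and the low starting signal gives you plenty of range.

Run a dilution series with vehicle and kinase-dead controls, keeping induction constant. Score independent cultures, fit percent labeled against log concentration, and report the midpoint as the apparent potency in yeast.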